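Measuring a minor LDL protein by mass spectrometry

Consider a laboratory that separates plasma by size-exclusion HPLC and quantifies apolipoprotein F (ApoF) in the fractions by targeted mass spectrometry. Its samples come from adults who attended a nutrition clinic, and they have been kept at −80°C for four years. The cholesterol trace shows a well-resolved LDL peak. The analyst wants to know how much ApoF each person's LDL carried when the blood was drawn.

Whatever the detector, LDL fractions alone will miss most of it. Over months at −80°C, ApoF leaves LDL and elutes near 96 kDa, while the 470 kDa HDL-associated pool appears stable.

Calibrate the column with size standards, confirm that it resolves these regions, and assay from before LDL until past albumin. Total the amount in each peak and calculate:

**Original LDL-bound ApoF = LDL-peak ApoF + 96 kDa-peak ApoF.**

Exclude the 470 kDa peak. Evidence for this reconstruction is limited, so check that fresh plasma lacks the 96 kDa peak on your instrument.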